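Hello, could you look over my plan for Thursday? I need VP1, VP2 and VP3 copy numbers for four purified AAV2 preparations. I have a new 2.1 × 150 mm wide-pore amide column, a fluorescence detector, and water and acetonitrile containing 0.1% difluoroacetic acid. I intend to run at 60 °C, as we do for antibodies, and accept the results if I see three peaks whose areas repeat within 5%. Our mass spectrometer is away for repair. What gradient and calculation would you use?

The most valuable change is to run at 25 °C. In this HILIC separation, heating reduces retention and pushes VP1 and VP2 together. At 60 °C you could pass both acceptance criteria while reporting about half the ratio that a resolved trace would give, with VP2 wrongly ahead of VP1.

Load at 85% acetonitrile, then go from 64.5% to 58.5% in 21 minutes at 0.1 mL/min. Keep recording long enough to catch VP2, which follows VP3 and VP1. Keep any small peak just after VP3 out of the VP1 area.

Spend the morning running one preparation at 25, 45 and 60 °C, since the cool setting has not been widely verified. Make VP1/VP2 resolution your deciding criterion, and check recovery and blanks. Area passing from one peak to the other at a steady total means they overlap.

Then run all four, divide each area by its protein's tryptophan count, and normalize to 60. Without your spectrometer, pool VP1 and VP2 wherever they remain fused. Leave any reversed-phase antibody methods at their usual temperature.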